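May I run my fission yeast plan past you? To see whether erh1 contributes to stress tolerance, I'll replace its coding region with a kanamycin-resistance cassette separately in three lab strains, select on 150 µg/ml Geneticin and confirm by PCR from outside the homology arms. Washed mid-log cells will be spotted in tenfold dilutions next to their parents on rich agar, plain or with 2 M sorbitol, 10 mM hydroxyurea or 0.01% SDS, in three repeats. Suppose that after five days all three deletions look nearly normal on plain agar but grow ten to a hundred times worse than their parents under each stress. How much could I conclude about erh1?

A spot series compares growth at matched cell numbers, so each tenfold step gives a rough measure of sensitivity, and your differences span one or two steps. Could the deletions simply be poor growers? They look nearly normal on plain agar, so that is unlikely to explain such a gap. A stray mutation from transformation would hardly recur in three separately made strains, and your outside PCR confirms correct replacement.

So I'd conclude that erh1 is largely dispensable for ordinary growth but contributes to tolerance of osmotic stress, replication stress and detergent, across all three backgrounds. Whether it acts directly or through other genes is a question for the next experiment.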